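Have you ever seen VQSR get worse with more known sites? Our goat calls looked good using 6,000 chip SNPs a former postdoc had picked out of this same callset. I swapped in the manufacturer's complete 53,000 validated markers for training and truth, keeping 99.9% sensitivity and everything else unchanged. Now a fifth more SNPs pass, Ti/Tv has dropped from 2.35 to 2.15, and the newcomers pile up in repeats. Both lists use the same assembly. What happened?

Yes, more known sites can make VQSR worse, and the likeliest reason here is that the new truth set moved your cutoff. The postdoc's 6,000 came from this callset and were probably chosen for being clean. The full list includes markers that work on a chip but look poor in your reads. Sensitivity of 99.9% means lowering the VQSLOD threshold until that share of the truth sites in your callset passes. Even if all 53,000 are present, only 53 may fail, so a few hundred awkward markers can drag the threshold into the repeats.

The newcomers do look largely false. Assuming the original calls still pass, your figures imply a Ti/Tv of about 1.4 for the additions, consistent with roughly a third being random errors, and possibly more being paralogous differences.

Those awkward markers may also have taught the model that repeat-like annotations are acceptable. To separate the two effects, rerun with the full list as training only (training=true, truth=false) and the 6,000 as truth. If the calls recover, the cutoff was responsible. If they do not, the training set needs cleaning too. Inspect the lowest-scoring truth sites as well, since a shared assembly does not guarantee correctly placed probes.

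For the lasting fix, extract the manufacturer's markers from your raw joint calls with their annotations, and remove those with QD below 2, FS above 60, MQ below 40 or SOR above 3. Check these cutoffs against your own distributions. Also reduce the list to uniquely placed, biallelic markers outside repeats, with matching alleles and, if you have chip genotypes, good concordance. Count the survivors and use them as both training and truth to recalibrate the raw callset, since only the resource needs hard filtering.

Request tranches at 99.9, 99.5, 99, 98 and 95, and choose the last one before the added variants show a clear fall in Ti/Tv and rise in repeat content. Simply applying 99% to the current model may recover much of the quality, but will not undo what it learned from poor sites.

The old callset is a reasonable fallback, but it may be too strict, because retaining 99.9% of handpicked sites overstates real sensitivity. Before hard filtering the list, hold out some correctly placed chip markers that were not among the 6,000, and compare how many each version retains.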